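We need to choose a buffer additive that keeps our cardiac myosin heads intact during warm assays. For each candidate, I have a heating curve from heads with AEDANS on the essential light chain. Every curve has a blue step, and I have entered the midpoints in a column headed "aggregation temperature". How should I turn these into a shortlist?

First measure the labelled light chain alone in each buffer, both cold and during heating, and compare its I450/I535 emission ratio with that of unheated heads. The direction of a shift cannot identify aggregation, because this dye can become bluer simply when the chain comes off.

Wherever the lone chain is bluer and shows no transition, rename the midpoint "probable light-chain release with regulatory-domain melting". Rank those additives by highest midpoint at one heating rate, and leave the other curves unassigned. Judge aggregation separately by turbidity, since an additive could prevent clumping while the heads still fall apart.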